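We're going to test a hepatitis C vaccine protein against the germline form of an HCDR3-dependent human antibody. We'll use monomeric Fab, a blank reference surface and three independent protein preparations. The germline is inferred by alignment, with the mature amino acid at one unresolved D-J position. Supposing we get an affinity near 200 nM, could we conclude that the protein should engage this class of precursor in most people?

Best answer: People will suspect avidity, but monomeric Fab avoids that, provided the antigen is the immobilised partner.

The weak step is going from one reconstructed individual to "most people". Where each individual produces its own variant by a partly random process, knowing one variant doesn't tell you which is prevalent.

Your Fab approximates one donor's rearrangement, with a residue that may itself have been selected for binding. Other people's junctions could usually carry something less accommodating, so 200 nM might overstate your protein's prospects. I'd call that a suspicion, as it rests on one position in an HIV antibody. For now, you could conclude only that the protein binds this construct.

To say more, give the Fab the residue that is common across people. Search deep heavy-chain repertoires from several unexposed donors for your D motif and J-encoded ending, at the same spacing, with a wildcard at the unresolved position. Tally all twenty amino acids, once per clonotype per donor, because the leader may be neither the mature nor the D-encoded one. Measure binding with that residue in place, and if it holds, test diverse natural junctions before making a claim about most people.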